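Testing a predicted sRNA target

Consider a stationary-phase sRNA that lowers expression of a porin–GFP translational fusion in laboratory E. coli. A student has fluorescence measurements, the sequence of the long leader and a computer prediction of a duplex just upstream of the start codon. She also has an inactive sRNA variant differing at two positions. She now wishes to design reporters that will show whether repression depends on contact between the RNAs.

Design begins with a list of all complements to the mutated segment, including weak or wobble-paired ones, across the leader and early coding region. One segment can bind two sites, so repairing only the favorite may give no rescue, and may leave wild-type repression in place, even when that site is genuine. With two candidates, build both single repairs and the double. For each reporter, divide empty-vector activity by activity with each sRNA. A reversal of specificity confined to the double shows that both sites contribute. A failed single repair alone cannot exclude pairing.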